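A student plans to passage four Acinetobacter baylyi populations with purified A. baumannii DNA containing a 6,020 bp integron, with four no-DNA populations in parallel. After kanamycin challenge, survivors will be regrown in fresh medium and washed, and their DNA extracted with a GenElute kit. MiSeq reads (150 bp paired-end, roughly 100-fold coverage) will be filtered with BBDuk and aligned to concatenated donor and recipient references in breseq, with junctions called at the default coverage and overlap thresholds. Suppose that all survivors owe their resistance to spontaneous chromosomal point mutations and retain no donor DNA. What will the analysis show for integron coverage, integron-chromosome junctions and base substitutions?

Start with where the donor DNA can go. Under your supposition none is retained in the survivors, so it could reach the library only as free DNA carried along with them. Degradation, dilution during regrowth and washing all work against that. Even 1-fold integron coverage would require about one copy per hundred recipient genomes, which is unlikely after those steps. Conserved recipient sequences, such as rRNA genes, may map to the donor chromosome too, but that would not produce continuous coverage across the integron.

Next, library preparation or sequencing could create reads that appear to join unrelated sequences. Ordinary base errors give isolated mismatches, however, and cannot plausibly manufacture a long stretch of integron. Chimeric molecules do occur, but they are rare, have scattered breakpoints and need integron DNA to be present. To pass breseq's thresholds, a junction needs multiple reads with different start positions spanning the same breakpoint. A real fixed insertion would supply dozens at your depth, and these artefacts should come nowhere close.

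The resistance mutations travel with the chromosome through extraction, filtering and alignment, so they will be well sampled. They could be left out at the calling step if a population contains several resistant lineages, because consensus mode reports essentially fixed changes. At 100-fold depth, a lineage at 20% still contributes about 20 reads, so polymorphism mode or sequencing single colonies would recover it.

You should see essentially zero integron coverage, no supported integron-chromosome junctions, and a small number of base substitutions in the recipient chromosome, near 100% frequency wherever one lineage dominates. These will include the resistance mutations and perhaps some from passaging, without the dense tracts of donor-matching alleles that recombination leaves. Discount any differences already in the ancestor. The DNA-treated and no-DNA survivors should look alike in kind, although their particular mutations may differ.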